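# Choosing the temperature for Nanodisc assembly with cyclodextrin

## Can I assemble cold if my lipid stays fluid?

Cooler assembly gives fewer, less uniform empty discs when methyl-β-cyclodextrin (MβCD) removes C12E8 from mixtures of MSP1D1 and DOPC or DOPS, even though both lipids remain fluid. After 10 minutes, the size-exclusion peak is lower, broader and earlier than with warm assembly.

With DOPC, yield levels off in about 10 minutes at 30 °C, and long incubation at 20 °C does no better. Assembly at 40 °C looks slightly more effective, so 30 °C is a precaution against denaturation rather than an optimum. Warmth may speed lipid exchange, but that explanation hasn't been shown.

## How do I set up the assembly?

1. Estimate total detergent, including any in the lipid stock or retained during protein concentration. For C12E8, concentration in mM equals 18.6 × percent (w/v).
2. With roughly 10 µM protein, use about 8 MSP1D1 per protein near 0.2% detergent, and up to 16 at 0.5–1%. Extra scaffold improves yield more than extra MβCD, though it makes more empty discs.
3. Use 33 lipids per MSP1D1 for empty discs. For loaded discs, 33–65 added lipids per protein is workable, and lipid that copurifies with the protein can suffice alone. A workable buffer is 20 mM MES/Tris pH 6.5, 50 mM NaCl and 5 mM MgCl₂, without glycerol.
4. Prewarm for 5 minutes at 30 °C. Add one mole of MβCD per mole of detergent from a 100 mM stock and mix immediately. Excess MβCD lowers empty-disc yield, although it can help loaded discs when scaffold is scarce.
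5. Incubate at 30 °C for 10 minutes at 100 µl, or 15 minutes at 1 ml.
6. A workable finish is to spin at 100,000 × g for 20 minutes, then run detergent-free size exclusion, both at 4 °C.

## Does this apply to my protein?

This procedure preserves the activity of the flippase ATP11C-CDC50A. Whether cold also impairs protein-loaded discs isn't established, nor is the outcome with heat-sensitive proteins or other detergents. The advice concerns MβCD and gives no reason to abandon a working cold protocol using beads or dialysis.

## How do I choose my temperature?

Assemble 100 µl aliquots for 10 minutes at 4, 20 and 30 °C. Compare size-exclusion peaks at 280 nm, and resolubilised activity against starting protein. If all are poor, recheck detergent, scaffold and lipid amounts. If cooler matches, or warmth costs activity, choose the coolest adequate temperature. Otherwise, or if you cannot test, use 30 °C.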